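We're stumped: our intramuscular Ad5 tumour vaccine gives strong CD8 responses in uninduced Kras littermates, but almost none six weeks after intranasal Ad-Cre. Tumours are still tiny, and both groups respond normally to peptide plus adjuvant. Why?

The likeliest cause is anti-vector immunity. Ad-Cre is almost always Ad5, so induction also immunises against your vaccine's capsid, and six weeks is ample for neutralising antibodies and T cells to develop. In mice, prior Ad5 usually reduces or abolishes CD8 responses to antigens later encoded by Ad5, and even one exposure can weaken them. The normal peptide response argues against antigen tolerance or tumour-driven suppression.

The effect varies between labs, so confirm it in your mice. Test serum from both groups for neutralisation of an Ad5 reporter, using twofold dilutions from about 1:20. The decisive experiment is to give intranasal Ad-Cre or buffer to littermates lacking the Kras allele and vaccinate six weeks later. The Ad-Cre group should fail too, despite having no tumours.

I'd consider the fixes in this order:

1. For mice already induced, deliver the antigen by a serologically distinct vector such as ChAdOx1, by mRNA, or with your working peptide vaccine.
2. If the Ad5 vaccine itself is under study, induce future cohorts with intratracheal lentiviral Cre, typically 10^4 to 10^5 infectious units. Pilot this, as tumour number and timing will change.
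3. If you can wait for breeding, a tamoxifen-inducible lung driver such as Sftpc-CreER avoids virus entirely, though tumours are more widespread.

Raising the vaccine dose may give partial rescue, but waiting is unlikely to help because the antibodies persist for months. In future, give tumour-free controls the same induction virus so that vector exposure is matched, and keep a group given buffer before vaccination to show the unblunted response.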